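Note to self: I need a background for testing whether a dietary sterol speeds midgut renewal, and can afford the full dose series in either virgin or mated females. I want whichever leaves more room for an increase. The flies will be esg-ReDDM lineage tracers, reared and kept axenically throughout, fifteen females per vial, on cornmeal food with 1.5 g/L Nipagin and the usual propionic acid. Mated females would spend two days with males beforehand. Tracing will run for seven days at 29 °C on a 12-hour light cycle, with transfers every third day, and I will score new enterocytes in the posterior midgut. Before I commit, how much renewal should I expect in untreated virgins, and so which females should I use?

These flies will have no gut bacteria and only seven days of tracing, so two things already favour a low baseline. Microbes normally stimulate stem cell division, and a week is short relative to enterocyte life in a quiet gut. Mating pushes the other way, driving division and growth through juvenile hormone and ecdysone. I need to know whether anything in the vials would make virgins busy anyway.

Nipagin usually arrives in ethanol, perhaps one or two percent of the food, and there are no microbes to consume it. Some evaporates, though, and flies metabolise such amounts readily. The preservative itself is at an ordinary dose, so I have little reason to expect injury. Propionic acid is also a nutrient and a possible signal to enteroendocrine cells, but it should not reproduce the immune and oxidative stimulation from living bacteria.

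The shift to 29 °C releases Gal4, but also speeds metabolism and ageing. That should add some turnover in both groups, without producing aged guts within a week. Three days between transfers is acceptable on sterile food, although larvae from mated females will churn it and could alter sterol exposure. Fifteen females and a normal light cycle should impose little stress.

The cornmeal and any yeast already supply sterols, which could blunt supplementation in either background. The added sterol might also feed ecdysone production, which mating already raises, so mated females could conceal part of the response. Virgins eat less, but their progenitors should remain responsive.

I would use virgins, expecting roughly 5 to 15 percent of posterior midgut enterocytes to be new after seven days, with some guts showing almost none. I would give the untreated group the same sterol solvent, and plate fly homogenates at the end to confirm sterility. The percentage is only a rough expectation, but I am fairly confident that virgins leave more room for an increase.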